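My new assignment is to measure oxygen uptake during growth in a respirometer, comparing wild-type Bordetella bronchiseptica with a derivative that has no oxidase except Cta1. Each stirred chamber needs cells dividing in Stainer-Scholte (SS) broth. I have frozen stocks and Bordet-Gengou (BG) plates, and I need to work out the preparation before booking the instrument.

Ordinarily I would seed the broth from BG colonies, but this mutant will not grow after that transfer. I could end up measuring a stalled inoculum and blaming Cta1. The same strain grows about as fast as wild type if it has first formed colonies on SS agar, so that passage has to go into my schedule.

I will give the mutant 72 hours on BG at 37°C and streak wild type a day later. Both then go once onto SS medium set with 1.5% agar and containing the usual supplement. I will pencil in two to three days and look every morning. Single colonies will seed three shaken starters per strain, which I will dilute to an OD600 of 0.1 for the chambers.

Nobody knows why this works, and the support is a qualitative finding in one mutant background. I can check it cheaply with tubes seeded at matching density from each agar. Only if both fail will I suspect a true defect in SS broth. Sequencing the recovered culture against its stock will check for suppressors.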